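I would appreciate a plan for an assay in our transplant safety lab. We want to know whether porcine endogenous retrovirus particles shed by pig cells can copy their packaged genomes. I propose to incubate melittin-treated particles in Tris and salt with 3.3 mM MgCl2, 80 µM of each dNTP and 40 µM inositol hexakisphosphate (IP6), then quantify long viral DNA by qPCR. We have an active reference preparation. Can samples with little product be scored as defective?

Validate the buffer before you score anything, because it could make competent particles look defective. Under these conditions, Moloney murine leukemia virus makes almost no DNA of around 1.5 kb unless it also receives millimolar ribonucleotides. Having DNA precursors and a stabilized core is not enough for it. Your virus is also a gammaretrovirus, but that kinship does not prove it shares the requirement.

Divide the reference preparation among four tubes, all with 40 µM IP6. Leave the first as you propose. Supplement the second with 6.7 mM ATP adjusted to the buffer's pH. In the third, lower MgCl2 and add no ATP, which tests whether ATP might help simply by binding magnesium. Withhold dNTPs from the fourth to count DNA that was already present.

Compare the long-product yields. Keep your original buffer if it clearly exceeds background and matches the ATP tube. Tune MgCl2 if lowering it brings the same gain as ATP. If the gain comes only with ATP, test all your samples with 6.7 mM ATP.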